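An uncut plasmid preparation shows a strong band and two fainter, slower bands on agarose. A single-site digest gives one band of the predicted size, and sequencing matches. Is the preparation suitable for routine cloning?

Yes, it is suitable. That is the normal pattern for uncut plasmid. The strong, fast band is supercoiled monomer, and the slower ones are most likely nicked circles and a dimer. All of these give the same linear molecule when cut at a single site, so your digest and sequencing together show that you have the right plasmid with no sign of significant contamination.

Use it as it is. If it will be the vector, digest about 1 µg to completion, gel purify the backbone and include a vector-only control, since traces of uncut plasmid transform very efficiently.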